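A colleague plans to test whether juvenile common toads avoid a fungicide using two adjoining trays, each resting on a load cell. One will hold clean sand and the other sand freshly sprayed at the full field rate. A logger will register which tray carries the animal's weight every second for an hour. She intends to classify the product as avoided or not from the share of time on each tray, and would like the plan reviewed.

On freshly sprayed sand, these toads spend roughly half their first hour on products they clearly avoid over a day. Load cells won't change that, so a null result from her plan would describe only that hour.

She can log less often. A reading every 15 or 60 minutes barely alters mean occupancy, although borderline effects can lose significance. A shorter session would need a full-day pilot showing similar avoidance in both windows. Since she has none, my recommendation is to log each toad for 24 hours before classifying the fungicide.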